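An antibiotic plate counts a marked root bacterium only if it still carries its resistance plasmid. Some wild Rhizobium strains lose that plasmid during growth without the drug. Their unmarked descendants go uncounted, so a strong competitor looks weak.

Yeast engineered to live on two overlapping pieces of an essential gene can also change overnight. Without selection, full-length protein returns, probably because faster-growing recombinants spread. In both cases, propagation erodes the very state that the experiment assumes.

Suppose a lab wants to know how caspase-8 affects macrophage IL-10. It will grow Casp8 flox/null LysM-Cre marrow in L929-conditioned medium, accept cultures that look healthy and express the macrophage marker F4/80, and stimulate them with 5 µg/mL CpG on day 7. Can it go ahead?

Here too, an engineered state is taken on trust after growth that could favour cells lacking it. One Cre excision removes the only working gene, possibly while progenitors still need it. Cells escaping excision could fill the dish, pass both quality checks, and conceal the fall in IL-10 that deficiency causes.

Unlike the microbes, these cells have no plasmid to hold by selection, so the remedy lies in breeding and culture. Flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can give deficient macrophages without any block on necroptosis, perhaps because complete loss comes later. The lab should adopt both changes and, since success varies between groups, accept cultures only after PCR and immunoblotting show deletion.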